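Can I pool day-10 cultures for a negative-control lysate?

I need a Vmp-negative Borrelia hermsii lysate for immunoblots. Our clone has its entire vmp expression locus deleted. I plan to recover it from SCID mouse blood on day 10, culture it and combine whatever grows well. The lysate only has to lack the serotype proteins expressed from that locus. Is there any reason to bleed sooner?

Your schedule is fine for that purpose. Harvest timing is a concern with wild-type B. hermsii, which switches serotype even without antibody, so that late SCID cultures are commonly mixtures. Those switches copy silent genes into the expression locus. Your clone lacks that locus, leaving nowhere for such a conversion to occur in the stock, the mouse or the culture. Comparing early and late serotypes would add nothing. Do your normal identity and contamination checks, harvest on day 10, and pool the cultures.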